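Cells react to being prepared, and that reaction can pass for their ordinary biology. I met this twice in today's reading.

To sequence RNA from individual cells, people digest tissue apart, often on ice to keep gene activity quiet. The cells switch on stress genes anyway, so the tissue appears to have been more stressed in life than it really was.

To record from a cultured neuron, people seal a glass pipette against it. The mechanical disturbance sends a calcium wave through some neighbours, which fire more readily for several minutes. Early recordings describe that temporary state, and waiting lets it pass.

In both, gaining access to the cells changes the property under study. Now for my own job.

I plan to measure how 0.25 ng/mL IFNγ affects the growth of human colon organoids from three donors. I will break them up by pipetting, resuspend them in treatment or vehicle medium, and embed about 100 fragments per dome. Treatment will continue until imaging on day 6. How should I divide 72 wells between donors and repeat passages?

My preparation also runs straight into my test, so the cells may answer as injured cells. Pipetting corresponds to the digestion or the seal, and cytokine sensitivity to the altered property. I could call a tolerated dose inhibitory, and replication would only make me surer. Vehicle wells cannot subtract a loss that needs injury and cytokine together.

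In mouse small-intestinal organoids, this dose reduces establishment when given within five minutes of disruption, but not after 90 minutes. The mechanism is unknown, and for human colon I have only a suspicion.

So the wells go to a pilot first: three donors, IFNγ or vehicle, started immediately, at 90 minutes or at 24 hours, in duplicate. That takes 36. Waiting fragments get cytokine-free medium, and every exposure lasts four days, since five can deplete stem cells in the mouse system. I will score viable organoids per fragment seeded. Loss confined to early dosing would implicate injury, while loss throughout would call for longer recovery or less cytokine. The other 36 wells go to repeat passages at the delay that preserves establishment.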